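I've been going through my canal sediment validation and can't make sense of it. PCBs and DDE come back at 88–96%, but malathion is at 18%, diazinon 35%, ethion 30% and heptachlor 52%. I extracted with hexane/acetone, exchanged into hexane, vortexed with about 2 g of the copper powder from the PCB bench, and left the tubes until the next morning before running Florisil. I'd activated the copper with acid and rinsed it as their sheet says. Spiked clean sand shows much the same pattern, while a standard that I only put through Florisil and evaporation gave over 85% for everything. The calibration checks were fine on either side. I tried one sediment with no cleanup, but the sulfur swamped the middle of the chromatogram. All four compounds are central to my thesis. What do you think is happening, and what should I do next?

The copper powder is almost certainly degrading them. Fine powder attacks organophosphates and heptachlor while sparing PCBs and DDE. Your sand rules out the matrix, and your standard clears Florisil and evaporation.

- Switch to coarse granules (10–40 mesh), which largely spare all four in clean solvent, probably because they have less surface area. Activate with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Add until fresh copper stays bright and refrigerate overnight.
- To confirm, compare triplicate hexane standards with no copper, powder and granules. If granules give well below 80%, check particle size, leftover acid and dose.
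- If losses persist, use tetrabutylammonium sulfite (EPA 3660B). Shake 1 mL extract with 1 mL reagent and 2 mL isopropanol for a minute, keeping excess sulfite crystals present. Wash with 5 mL water and promptly remove the hexane.
- If malathion stays low, fractionate untreated extract on silica. Sulfur elutes with hexane, ahead of the organophosphates, so only that first fraction needs treatment.

Real extracts may behave differently, so revalidate with spiked sediment and check that the sulfur is gone. Re-extract any powder-treated samples.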